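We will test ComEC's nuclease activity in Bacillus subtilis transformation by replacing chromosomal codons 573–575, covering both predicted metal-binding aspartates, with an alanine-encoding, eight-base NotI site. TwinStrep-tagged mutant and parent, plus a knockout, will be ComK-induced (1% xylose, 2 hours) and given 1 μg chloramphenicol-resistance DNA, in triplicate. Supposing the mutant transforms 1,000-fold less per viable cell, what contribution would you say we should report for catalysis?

Assigning the drop to catalysis requires the mutant and parent to make the same amount of the same protein, apart from the catalytic side chains. Codons 573–575 occupy nine bases, whereas the NotI site, GCGGCCGC, supplies eight. It reads GCG GCC GC and borrows the next base to complete the third alanine. As described, the replacement therefore deletes one base and shifts the reading frame for everything downstream.

The mutant would make ComEC with an aberrant tail ending at an out-of-frame stop codon, losing roughly the last 200 native residues and any C-terminal TwinStrep tag. That destroys much of the nuclease domain's fold. Since the same polypeptide forms the DNA uptake channel, degradation or misassembly could remove transport too. Simple alanine substitutions might reduce protein levels modestly, but a truncation this large could plausibly account for the entire 1,000-fold loss.

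The controls do not cancel this difference. Matched induction, equal DNA and normalisation to viable cells correct for other things, but none corrects for missing or damaged ComEC. The knockout only defines the floor. Matching it would be consistent with a null allele, while transforming above it would show that the truncated protein retains some function, without isolating catalysis.

No contribution of catalysis should be reported from this strain. The result would be a 1,000-fold transformation defect in a comEC frameshift mutant. The junction should be sequenced in case the actual design includes a ninth base. Otherwise, the allele should be rebuilt in frame, for example with GCGGCCGCA, which encodes three alanines and retains NotI, or preferably by changing only the two aspartates and preserving residue 574. Once an anti-Strep blot of membranes shows full-length protein at parental levels, the repeated comparison can estimate the contribution of catalysis, which may be far smaller.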